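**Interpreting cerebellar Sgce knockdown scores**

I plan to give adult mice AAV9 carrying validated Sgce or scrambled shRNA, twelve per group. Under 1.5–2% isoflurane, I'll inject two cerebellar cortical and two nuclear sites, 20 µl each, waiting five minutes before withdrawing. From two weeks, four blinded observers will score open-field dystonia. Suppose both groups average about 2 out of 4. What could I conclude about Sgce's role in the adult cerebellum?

Start with where the liquid goes. Four injections of 20 µl deliver 80 µl, while an adult mouse cerebellum occupies roughly 50–60 µl and the whole brain holds only about 35–40 µl of cerebrospinal fluid. Each deep nucleus is a fraction of a microlitre. Injections here are normally about 0.2–2 µl per site, and a few microlitres in total can be tolerated, but your volume would tear and compress tissue and raise pressure beside the brainstem. Some mice would probably die, and a five-minute wait would not prevent the damage.

Much of the vector would then run back up the needle track or escape into the fourth ventricle and subarachnoid space. AAV9 could transduce cells well outside the cerebellum, while some of the intended neurons would be destroyed. Validation of the hairpin therefore would not establish that you had produced a cerebellar knockdown. The vector that does remain could also cause toxicity through excess shRNA expression in either group, although the mechanical injury is enough to explain the result.

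Finally, the observers turn movement into a score. Cerebellar injury causes ataxia, tremor and abnormal postures that can be scored as dystonia, and blinding cannot distinguish their causes. Scrambled controls should score near zero, so an average of 2 indicates a substantial deficit from the procedure, which could easily conceal an effect of Sgce loss.

You could conclude essentially nothing about Sgce, including that it is dispensable in adults. The likeliest reading is injection damage in both groups. Before operating, check whether 20 µl is a slip for 2.0 µl. Pilot about 0.5–2 µl per site, using the low end for the nuclei and infusing at roughly 0.1–0.2 µl per minute, alongside vehicle-only animals. Confirm intact tissue, local knockdown and near-normal scrambled controls before comparing the groups.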